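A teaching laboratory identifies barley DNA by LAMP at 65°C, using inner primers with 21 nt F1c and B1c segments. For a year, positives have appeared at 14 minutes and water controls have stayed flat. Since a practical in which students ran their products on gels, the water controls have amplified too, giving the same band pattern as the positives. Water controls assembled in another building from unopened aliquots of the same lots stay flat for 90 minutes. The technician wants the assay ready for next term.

Signal without added template can come from the primers themselves or from stray DNA. When the primers are responsible, the background follows them into a clean workspace, and the products tend to smear on a gel. It is then worth screening inner primers with both F1c and B1c shortened from their 5′ ends to about 12-17 nt.

Here, however, the same lots give clean controls in another building. The primers are not generating the signal, so keep their design and treat this as ordinary carryover. The opened tubes and matching bands support that reading.

Discard opened reagents and water. Clean benches, racks and pipette exteriors with freshly diluted bleach where the materials allow, then wipe with water. Assemble reactions from unopened aliquots, using filter tips and dedicated pipettes, in an area that finished reactions never enter. Move gel work to a separate room, and otherwise leave tubes sealed after amplification.

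Before classes resume, run about 20 water controls for 90 minutes alongside positives. If any control rises, replace one reagent or tool at a time to locate the remaining source.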